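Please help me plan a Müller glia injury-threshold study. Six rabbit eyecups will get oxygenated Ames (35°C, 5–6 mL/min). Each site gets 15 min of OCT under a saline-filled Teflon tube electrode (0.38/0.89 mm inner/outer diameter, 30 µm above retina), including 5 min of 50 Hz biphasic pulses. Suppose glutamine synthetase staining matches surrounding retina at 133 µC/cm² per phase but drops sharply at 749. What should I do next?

A Müller cell beneath the tube spends 15 minutes with restricted access to fresh Ames medium. Rabbit retina is largely avascular and an eyecup has no choroidal circulation, so local oxygen probably falls. However, Müller cells rely heavily on glycolysis, store glycogen and tolerate brief hypoxia much better than neurons. Losing glutamine synthetase staining this quickly would require leakage or destruction of an abundant protein, well beyond a temporary metabolic slowdown.

The 133 µC/cm² sites also experience the same tube, saline, imaging and duration, yet stain normally. Obstruction alone therefore cannot reasonably explain the loss at 749. It could somewhat increase susceptibility to current, so the threshold should be reported for this electrode geometry.

The next step is to narrow the threshold between 133 and 749 µC/cm² per phase. Roughly 205, 315 and 485 give even logarithmic spacing, with both original levels retained as anchors and a zero-current placement as baseline. Pulse width, gap, duration and frequency should stay fixed, and the delay to fixation should be balanced across doses, since earlier sites have longer to develop injury. Staining loss can then be matched to OCT changes, and the interval where damage first appears can be subdivided to estimate the acute injury threshold.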